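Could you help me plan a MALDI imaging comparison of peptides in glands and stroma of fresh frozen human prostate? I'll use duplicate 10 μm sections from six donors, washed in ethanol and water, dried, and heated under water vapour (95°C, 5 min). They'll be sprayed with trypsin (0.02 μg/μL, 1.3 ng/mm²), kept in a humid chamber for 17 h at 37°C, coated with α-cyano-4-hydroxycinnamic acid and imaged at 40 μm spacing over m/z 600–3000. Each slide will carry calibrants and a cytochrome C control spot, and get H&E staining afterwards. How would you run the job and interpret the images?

The trypsin dose is the first number I'd check. A square millimetre of a 10 μm section holds roughly 10 μg of tissue and 1 μg of protein, so your enzyme-to-protein ratio is about 1:800, against 1:50 in a typical solution digest. That means roughly 55 fmol of trypsin facing 1 nmol of cleavage sites. Complete digestion in 17 hours would need about 0.3 cuts per enzyme per second, whereas trypsin can manage several or more on accessible sites. Restricted diffusion and gradual inactivation will slow it, but heating unfolds the substrate, and imaging needs only partial digestion. Each 40 μm pixel contains around 30 fmol of protein, so abundant proteins should yield detectable peptides. I wouldn't raise the dose.

Water has a narrower margin. You spray only 65 nL/mm², which mostly evaporates, so the chamber must keep the section hydrated overnight. Droplets could move peptides across boundaries, but erasing the contrast would take movement of roughly 100 μm or more, which is unlikely without condensation. Prewarm the chamber, use an ample reservoir and prevent drips from the lid.

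I'd run the protocol as written, spraying trypsin and matrix in light passes. Calibrate on each slide and confirm cytochrome C fragments, such as m/z 1168.6. That spot shows the enzyme was active, while tissue peptides, such as actin near m/z 1198.7, support digestion in the section. Then remove the matrix, stain, register the H&E and annotate epithelium and stroma, excluding lumens and mixed boundary pixels. Compare region means within each of the six donors, averaging duplicates and checking that contrasts hold with and without total ion current normalisation. Expect distinct gland and stroma patterns, with smooth muscle peptides stronger in stroma. Read these as relative peptide signals, and confirm identities by MS/MS before naming proteins.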